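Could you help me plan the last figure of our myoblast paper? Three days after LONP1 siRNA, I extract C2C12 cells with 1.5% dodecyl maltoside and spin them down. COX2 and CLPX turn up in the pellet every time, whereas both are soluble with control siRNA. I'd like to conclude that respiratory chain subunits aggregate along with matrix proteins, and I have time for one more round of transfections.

Use that round to compare sonicated and unsonicated extracts. Pelleting COX2 can be largely freed by sonication while aggregated CLPX stays behind, so your conclusion could flip. Divide each detergent lysate, give one portion eight 5-second pulses on ice, and only then spin both. Measure the pellet's share of the combined pellet and supernatant signal. Check that SOD2 and VDAC dissolve and that CLPX still pellets after knockdown. Argue for COX2 aggregation if its excess over control withstands the pulses. Otherwise, describe sonication-sensitive detergent insolubility, which leaves its folding unresolved.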